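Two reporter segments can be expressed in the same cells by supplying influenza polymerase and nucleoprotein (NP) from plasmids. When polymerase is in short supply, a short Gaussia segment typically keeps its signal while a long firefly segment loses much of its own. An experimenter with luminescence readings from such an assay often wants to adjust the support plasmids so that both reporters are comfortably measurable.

Most people first add polymerase, particularly if extra NP has done nothing. Yet polymerase by itself can depress both signals, firefly most, even as the normalised ratio suggests weaker competition. The better starting point is to scale NP and all three polymerase plasmids together. NP may become scarce as polymerase rises, but this mechanism is unproven, and the pattern comes from one system.

To check it in your cells, compare baseline, extra NP, extra polymerase and both at constant total DNA. Run the reporters separately and together under each condition, then ask two questions.

First, has output changed? Divide each raw reading by its matching baseline reading.

Second, has balance changed? With F for firefly and G for Gaussia, calculate R = (F together / G together) / (F alone / G alone). Values below one favour Gaussia.

Only the first answer can establish rescue, which requires more raw firefly in the mixed wells. R can climb merely because firefly alone has dropped, and it becomes unreliable near background.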